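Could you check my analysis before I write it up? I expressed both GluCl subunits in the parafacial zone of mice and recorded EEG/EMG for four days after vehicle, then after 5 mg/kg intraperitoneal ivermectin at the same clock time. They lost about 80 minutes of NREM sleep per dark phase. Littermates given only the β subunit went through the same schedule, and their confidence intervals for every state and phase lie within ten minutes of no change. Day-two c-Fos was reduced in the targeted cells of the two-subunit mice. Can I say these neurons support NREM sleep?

Yes, your reading is sound. The time to doubt such a result is when ivermectin could have changed sleep by itself. At 10 mg/kg, it can increase wakefulness and reduce NREM and REM sleep in mice with no functional channel, which looks just like silencing sleep-promoting cells.

Your littermates settle that question. The β subunit alone forms no working channel, so they show what 5 mg/kg does under your conditions, and their intervals exclude anything approaching an 80-minute loss. The c-Fos result also supports silencing at this dose.

Go ahead with the analysis:

1. Calculate ivermectin minus vehicle for each mouse, keeping each day's light and dark phases separate.
2. Plot these paired changes for both groups.
3. Report the difference between the groups' mean changes, with its confidence interval and the group × treatment test.

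Expect that difference to be close to the loss you already see. You need no further dose series to conclude that these neurons support dark-phase NREM sleep in undisturbed mice.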